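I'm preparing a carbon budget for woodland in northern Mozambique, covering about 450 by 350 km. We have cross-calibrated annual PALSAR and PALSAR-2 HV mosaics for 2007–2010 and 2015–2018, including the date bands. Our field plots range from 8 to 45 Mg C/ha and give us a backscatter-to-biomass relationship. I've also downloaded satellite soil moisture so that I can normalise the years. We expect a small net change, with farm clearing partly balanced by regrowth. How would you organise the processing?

I wouldn't rely on the moisture normalisation. Your mosaics contain paths from different dates, whose offsets often show only after subtraction. They can correlate poorly with soil moisture, probably partly owing to the provider's own corrections. Half a decibel over eight years mimics about 1.5% annual change, while your real signal could be a few tenths of a percent. Equal averaging would only soften that.

**First, locate the anomalous paths.** Resample to one hectare in linear power and compare every early year with every late year, making 16 maps of 100 × (late − early) / (early × years elapsed). Work in windows 240 km across track and 90 km along, ensuring they contain at least three or four paths. Divide each map into segments sharing the same acquisition gap in days.

Summarise each segment by its 25th and 75th percentiles of change, which reveal events like floods. To reveal slight offsets, add the fraction of wooded pixels (over 10 Mg C/ha) above the median change of all pairs. A segment is suspect if any summary lies beyond the window's 10th–90th percentiles, taken over all segments and pairs. Advance the window in thirds in each direction, and exclude a location from a pair when it is suspect more than half the time.

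**Next, build the composites.** At each full-resolution pixel, give every year a weight from zero to four, equal to its remaining pairs. Apply those weights to both backscatter and dates. Convert the two composites to biomass and divide their difference by the local interval. Estimate uncertainty by relating weighted standard error to backscatter at stable sites, then carrying it through with your calibration error.

**Finally, test the map.** The settings derive from a single region, and I can't put a number on the improvement over moisture correction. Path boundaries should recede, undisturbed sites should barely change, and known new fields should persist. Rerun with different windows and thresholds, and perhaps without heavily striped years. Leave out dense forest, given saturation at 50–75 Mg C/ha, and report that whole-period bias and short-lived disturbance can escape detection.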